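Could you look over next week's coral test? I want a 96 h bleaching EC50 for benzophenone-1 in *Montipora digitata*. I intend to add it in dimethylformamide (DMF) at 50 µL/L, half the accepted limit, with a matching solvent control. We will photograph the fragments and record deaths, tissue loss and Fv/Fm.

A quick reading could declare stressed controls healthy. Even at your dose, DMF can make this coral eject its digestive filaments while all four endpoints look normal.

Leave it out. Stir excess compound in seawater, in glass, for at least 48 h at test temperature. Let it settle for an hour, pipette off the clear central 80%, dilute, and verify concentrations.

Failing that, aim for 6 µL/L or less, which is not proven safe, and score ejection microscopically in seawater and solvent controls. If DMF increases it, lower the dose and flag possible confounding.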